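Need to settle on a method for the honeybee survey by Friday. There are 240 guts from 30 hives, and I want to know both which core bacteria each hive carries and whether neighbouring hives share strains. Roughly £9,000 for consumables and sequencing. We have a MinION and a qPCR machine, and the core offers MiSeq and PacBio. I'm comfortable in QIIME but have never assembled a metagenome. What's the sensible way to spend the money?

I'd run PacBio 16S-ITS-23S amplicons on all 240 guts individually, plus MiSeq V3–V4 on 30 hive pools of the same DNA. The long reads identify species and resolve many variants within them, without assembly, and the DADA2 output can go into QIIME. They can also miss an abundant genus, even while detecting it in other samples, so use the short reads to establish which core genera each hive carries. Shared variants only suggest shared strains, so keep money for confirmation.

Get the core's quote before Friday, using these allowances:

- Put £2,000 towards bead-beating extraction and barcoded PCR, including blanks and a mock community.
- Allow £4,000 for libraries and sequencing, including the MiSeq pools, aiming for 5,000 to 10,000 HiFi reads per gut.
- Reserve £2,000 for outsourced shotgun sequencing of about 20 guts, at roughly 5 Gb each. Mapping to published bee gut genomes with inStrain avoids assembly.
- Keep £1,000 for repeats and 16S qPCR to measure bacterial load.

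Dropout varies between labs, so pilot 16 guts and the mock first, checking recovery of the core groups against group-specific qPCR. Use hindguts from workers of similar age, and randomise hives across plates. Most hives will carry the same core genera, so test whether neighbours share more variants than distant hives, treating the hive as the replicate and remembering that one strain can yield several variants.

If firm strain evidence is the priority, shotgun sequence 30 hive pools instead, accepting the loss of individual variation. MiSeq V4 alone is cheapest if genera would suffice, while the MinION suits species profiles but makes exact variants harder to trust.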